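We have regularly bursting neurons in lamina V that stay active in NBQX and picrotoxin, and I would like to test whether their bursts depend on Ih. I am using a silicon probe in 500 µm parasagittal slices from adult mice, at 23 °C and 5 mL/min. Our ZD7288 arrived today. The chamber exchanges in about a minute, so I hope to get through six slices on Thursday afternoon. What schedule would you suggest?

Give each slice 90 minutes in 10 µM ZD7288, and plan on only two slices that afternoon. Although your chamber exchanges quickly, Ih in deep cells may need 70–90 minutes to be almost fully suppressed. A quick application would miss neurons that go on bursting with part of the current.

Record baseline until minute 10, then run 5 µM NBQX with 20 µM picrotoxin, taking minutes 35–40 as control. Include ZD7288 from minute 40 and read the outcome at minutes 125–130. Inhibition means a rate reduction of at least 80%. Reserve other slices for vehicle recordings of equal length, and check waveforms so that drift does not pass for silencing. Silencing will be suggestive rather than conclusive, as lengthy treatment can reach other targets.

The timing has been measured in very few neurons. If you can borrow a patch rig, follow Ih during application at the same depth, temperature and flow. Replace my 90 minutes with the time when 1 − I(t)/I(baseline) plateaus near one.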